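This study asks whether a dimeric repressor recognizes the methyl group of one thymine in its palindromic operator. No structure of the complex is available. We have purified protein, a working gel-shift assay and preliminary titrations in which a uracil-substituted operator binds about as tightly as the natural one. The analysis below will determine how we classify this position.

The uracil affinity will not decide the classification, because a complex that loses a methyl may rearrange and regain the energy elsewhere. Support for this possibility is narrow, so we will check it directly.

We will measure replicate Kd values for 60-base-pair duplexes with T:A, U:A, C:G or 5-methyl-C:G in one half-site. Both RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] will be judged against replicate error, with RT equal to 0.59 kcal/mol at 25 °C.

End-labeled thymine, uracil and methylcytosine duplexes will undergo DNase I footprinting, free and saturated. Free lanes will reveal effects of the substitution itself, and protection of the unchanged half-site will confirm occupancy.

Methylcytosine rescue with a normal footprint will count as support for recognition, whatever uracil shows, though not as proof of physical contact. A uracil footprint altered only upon binding will disqualify that Kd as a measure of the native contribution. Two null comparisons, with specific binding and matching footprints, will make an important contact unlikely. If both cytosine duplexes lose specific binding, failed rescue will be reported as inconclusive.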